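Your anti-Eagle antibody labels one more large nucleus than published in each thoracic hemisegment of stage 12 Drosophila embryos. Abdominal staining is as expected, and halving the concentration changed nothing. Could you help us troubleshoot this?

The extra nucleus is most likely a real neuroblast. At stage 12, thoracic hemisegments have a fifth Eagle-positive one, provisionally named NB3-4, which is absent from the abdomen and from the classic list of NB2-4, NB3-3, NB6-4 and NB7-3. Your correct abdominal pattern also suggests that the antibody is working. Dilution can't settle specificity, however, so I would return to your usual concentration and identify the cell.

There are three explanations worth considering, in this order:

- It is probably NB3-4. Look for a separate nucleus positive for Deadpan and Msh (Drop), immediately medial to the Msh-negative NB3-3. If it fits, count it and leave the protocol alone. Record its markers too, as maps use this name differently.
- It may be a large daughter of a known Eagle neuroblast. NB6-4 is the main candidate, because it makes both neurons and glia in the thorax but only glia in the abdomen. Look for a Deadpan-negative cell near that lineage, with Repo or Prospero, and exclude it from neuroblast counts.
- It may be cross-reaction with another nuclear protein. This is the least likely, and would show as a nucleus that still stains in embryos lacking Eagle protein.

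The quickest test is one co-stain for Eagle, Msh, Deadpan and Engrailed on stage 12 embryos, examined in single confocal sections. Keep Msh if channels are scarce. Engrailed places NB6-4 and NB7-3 at the back of the segment, which should leave three Eagle neuroblasts in the thorax and two in the abdomen. NB3-3 is the Msh-negative one, which Ems will confirm, and NB2-4 lies anterolateral to it. Position alone will mislead you, because NB3-4 sits where NB3-3 does in the abdomen.

For independent confirmation, check the cell with eagle in situ hybridisation or an eagle reporter, bearing in mind that reporters can lag or persist. If doubt remains, the decisive control is a protein-null eagle mutant over a marked balancer, stained in the same tube as its siblings. If the signal survives there, preabsorb the antibody against fixed mutant embryos or use an independently raised one.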